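An engineer who finds collagen on an electrode array removed from the brain will naturally take it for scar. Yet the pia, the brain's healthy surface membrane, contains collagen too, and can peel away onto the tips during removal. Scoring it all makes the implant look more damaging than it was.

Cell sorters face something similar in mouse colon. Their usual checklist for dendritic cells, the immune system's sentinels, also fits an unusual kind of macrophage, and further markers are needed to separate them. In both fields, a sign that really does belong to the target is mistaken for one that belongs to nothing else.

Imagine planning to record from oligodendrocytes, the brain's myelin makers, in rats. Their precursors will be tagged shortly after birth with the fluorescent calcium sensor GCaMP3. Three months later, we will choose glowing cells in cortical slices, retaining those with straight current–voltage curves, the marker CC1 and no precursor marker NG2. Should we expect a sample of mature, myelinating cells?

That profile is our collagen, or our checklist. Its other owner is the differentiating oligodendrocyte, which has stopped being a precursor but has not yet wrapped an axon. Counting every match as mature would credit myelinating cells with their juniors' electrical properties.

Mice add a complication that neither comparison predicts. Their oligodendrocytes lose GCaMP3 brightness as they mature, so visible matches are mostly premyelinating, even months after tagging. The mechanism is unknown, and in rats the effect is only a suspicion.

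To test it, fill recorded cells with the tracer biocytin, stain for myelin basic protein, and see whether their branches join stained sheaths. Then boost the tag in fixed sections with an anti-GFP antibody. If myelinating cells show up only after boosting, live selection is probably missing them, and recording them calls for a reporter proven to stay bright.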